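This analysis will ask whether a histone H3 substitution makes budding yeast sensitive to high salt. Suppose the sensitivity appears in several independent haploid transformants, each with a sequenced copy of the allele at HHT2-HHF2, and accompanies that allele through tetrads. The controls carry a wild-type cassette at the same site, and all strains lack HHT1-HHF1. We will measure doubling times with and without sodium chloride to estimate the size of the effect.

Attribution. A histone phenotype needs further confirmation when its only support is one library stock or a plasmid strain. Some budding yeast H3/H4 alleles grow differently in those two forms, and nobody has established which is the better guide. Our evidence depends on neither. The sensitivity recurs in separately made, sequenced chromosomal copies, is judged against a matched control, and is inherited with the allele. Further strain construction would repeat work already done.

Measurement. We will grow every mutant and control isolate in both media on three separate days, randomizing plate positions. Doubling time will be ln(2) divided by the slope of the natural logarithm of blank-corrected optical density against time during exponential growth.

Comparison. For each isolate, we will divide doubling time in salt by doubling time without it, then average across days. We will compare these ratios between genotypes and give a confidence interval, treating independent isolates as the replicates.

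We will proceed with the existing strains and report the salt sensitivity as an effect of the substitution in this background.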